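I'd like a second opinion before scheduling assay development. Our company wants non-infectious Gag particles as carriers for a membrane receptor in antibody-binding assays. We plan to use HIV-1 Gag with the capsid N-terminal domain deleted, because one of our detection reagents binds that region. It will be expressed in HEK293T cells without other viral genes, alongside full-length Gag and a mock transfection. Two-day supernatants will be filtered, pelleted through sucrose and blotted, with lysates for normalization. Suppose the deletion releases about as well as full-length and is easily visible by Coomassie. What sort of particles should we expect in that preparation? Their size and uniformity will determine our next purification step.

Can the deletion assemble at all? It keeps the domains for membrane binding, clustering and release, but loses some lattice contacts. I could argue either way from that.

Would the strong band decide it? No. It measures Gag that passes a filter and sediments, and aggregated Gag on shed membrane could do both. Normalizing to lysate corrects only for expression.

Here I need something observed experimentally for this mutant, which reasoning would not supply. When expressed alone in HEK293T cells, it can appear efficiently released yet form broad membrane patches and no recognizable particles. The pellet is probably Gag on fragments or vesicles, though that is unproven and the evidence is narrow. So I would expect few or no particles in your preparation, however good the Coomassie band looks.

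What would change my mind? I would fix producer cells at 48 hours and compare both constructs by thin-section electron microscopy. Full-length should show dense spherical shells about 100 nm across. Similar buds and free particles from the deletion would justify sizing and purifying them. Patches alone would mean release without proper assembly, and I would then image the pellet for rare particles that sections can miss.

I would not schedule work around the deletion without those images. Plan on full-length Gag, with a detection reagent that does not bind it.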